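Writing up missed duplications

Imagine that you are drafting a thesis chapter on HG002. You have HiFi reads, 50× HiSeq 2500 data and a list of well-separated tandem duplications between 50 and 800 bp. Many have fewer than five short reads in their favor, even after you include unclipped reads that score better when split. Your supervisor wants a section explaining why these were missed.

It is tempting to write that an extra repeat copy creates no new sequence. That accounts for only about one unsupported duplication in six in human Illumina data. About three in four have junctions that short reads could recognize, and the usual obstacle is a scarcity of correct reads across them.

Build the section around a plot of two quantities, calculated for a few dozen missed duplications and a supported comparison group. Both require an accurate allele, so assemble size-matched HiFi reads with SPOA, including 2 kb flanks. Insist on three or more spanning reads that agree with the consensus at under 0.1% error.

On the horizontal axis, plot the fraction of read-length breakpoint windows that align better once the duplication is introduced into the reference. On the vertical axis, plot how many real reads, mapped to the allele with BWA-MEM, cross a breakpoint without any mismatch or indel. Total depth cannot stand in for this count.

Describe fractions below 0.3 as uninformative junctions. From 0.5 upward, expect supported duplications to average about 15–20 clean reads. Recheck the alleles of those with under five, and report the confirmed ones as distinctive junctions lacking accurate reads.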